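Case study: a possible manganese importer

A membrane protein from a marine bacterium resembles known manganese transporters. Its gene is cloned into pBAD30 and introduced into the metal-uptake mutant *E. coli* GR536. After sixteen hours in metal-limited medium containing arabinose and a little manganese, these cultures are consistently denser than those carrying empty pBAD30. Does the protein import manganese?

The pairing of GR536 with empty pBAD30 makes this comparison unsafe. GR536 carries a ϕ80 prophage, and the intact plasmid promotes lysis. Interrupting the cloning site lessens that effect, so an insert can improve growth without transporting anything.

The decisive step is to add plasmid-free cells and an inactive version of the construct. If both grow as well as the candidate, the rescue is probably false. Follow all four cultures at six-minute intervals on a linear scale, watching for a pause or fall below OD600 0.25. By sixteen hours, survivors may have regrown. A dip that persists with plentiful metals argues against starvation.

To detect phage, centrifuge samples from the dip and spot serial dilutions of the supernatant on sensitive and Δ*fhuA* lawns. Phage ϕ80 forms plaques only on the former.

Repair the system by excising the host's FRT-flanked resistance cassettes with FLP recombinase and adopting the inactive insert as the control. The prophage remains, so confirm that this control grows like plasmid-free cells. An advantage confined to metal limitation then supports complementation, although demonstrating import requires manganese uptake measurements.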